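Anyone who has watched Yoda1 dehydrate red cells within minutes in saline would expect much the same in culture medium. I read that it takes about six hours there, probably because calcium is scarcer. So conditions can stretch a response past the sampling time, and something that works then looks inert.

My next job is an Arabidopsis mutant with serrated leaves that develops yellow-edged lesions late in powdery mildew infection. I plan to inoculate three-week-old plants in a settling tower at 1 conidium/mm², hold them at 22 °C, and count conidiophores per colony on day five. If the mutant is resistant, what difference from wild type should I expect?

I'm also sampling a delayed response under conditions that may delay it further, and so could mistake it for none. My light inoculum is like the culture medium, and the lesions are like the water loss. At this density they can take seven days, against four at a heavy dose. The fungus would have living tissue throughout my assay, so I may see no difference even if the mutant is resistant.

Such resistance probably depends on density, though dose and timing haven't been cleanly separated. I'll keep the sparse plants for comparison and add a set at about 100 conidia/mm², counting conidiophores per mm² on day seven in five random fields on each of ten leaves per genotype. Any late resistance should show as lower counts there.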